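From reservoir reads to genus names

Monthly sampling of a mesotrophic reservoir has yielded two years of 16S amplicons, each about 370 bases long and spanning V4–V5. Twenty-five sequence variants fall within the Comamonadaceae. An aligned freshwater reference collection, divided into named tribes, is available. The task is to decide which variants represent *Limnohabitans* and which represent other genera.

Realign the ungapped references together with the variants, include long sequences from cultures of every neighbouring genus, and accept only groups supported both before and after trimming to V4–V5. Each requirement follows from how a label arises.

The 16S gene changes slowly, so sister genera accumulate few differences, and an amplicon captures only some of them. A tree program sees those differences through alignment columns. Misplaced gaps create false matches and mismatches, which can rival the true signal. Tribes drawn from the resulting tree inherit the error, as do reads named after those tribes.

Bootstrapping and changing algorithms both act after alignment, so the test must begin earlier, by rebuilding the columns with a program such as MAFFT. A wrongly grouped reference then needs its real relatives available to join, hence the complete set of genera. Finally, ancestry does not depend on sequence length, so a group that dissolves on trimming cannot safely name a short read. Such reads retain only their family and database label.

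This matters for Lhab-A2, which appears to span true *Limnohabitans* and *Polaromonas* relatives. It does not follow that curated alignments are poor in general.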